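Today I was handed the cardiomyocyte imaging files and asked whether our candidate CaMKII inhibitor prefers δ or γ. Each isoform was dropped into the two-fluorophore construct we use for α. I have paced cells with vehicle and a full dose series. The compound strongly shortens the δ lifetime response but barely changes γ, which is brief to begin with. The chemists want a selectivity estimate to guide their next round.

I could fit two dose curves and take the ratio, but why is γ already brief? The long tail comes from subunits phosphorylating their neighbours. If our tags keep γ from assembling, there may be little tail to inhibit, and I would send the chemists after false selectivity. Scaling to vehicle would not bring that tail back.

Success with α guarantees nothing, since the same layout appears to disturb β in lysates. I have no such evidence for δ or γ, so I need to size both.

I will express each sensor, and a single-tag reference for each isoform, in separate HEK293 cultures for two days. Sonicated, ultracentrifuged extracts will go onto Superose 6 with GFP detection. I will integrate the holoenzyme peak and anything later, and check for clipped protein by denaturing gel.

If γ runs small, I will rework its tags, size it again and repeat the dose series. If both assemble and respond properly, I can proceed with the fits. Today's update will say only that the sensors respond differently, possibly because of assembly.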